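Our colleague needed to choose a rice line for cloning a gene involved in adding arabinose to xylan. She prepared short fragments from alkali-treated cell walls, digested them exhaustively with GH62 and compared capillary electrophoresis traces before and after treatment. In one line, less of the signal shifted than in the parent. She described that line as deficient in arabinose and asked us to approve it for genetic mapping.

Peaks shift only when the enzyme can remove a sugar, so these traces reflect spacing as well as arabinose content. Arabinose or glucuronic acid on an adjoining xylose can protect an arabinose from even exhaustive GH62 treatment. Her line might simply cluster its side chains. Before mapping, she should digest separate aliquots from both lines with GH62 and GH51. Peaks moved only by GH51 suggest crowded arabinose and belong in her tally. Because findings vary among labs, she should first verify this contrast using standards with isolated and adjacent decorations.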